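β-Mercaptoethanol (BME) in routine motor neuron medium protects mouse stem cell-derived motor neuron cultures from ferroptosis induced by RSL3, even with antioxidant-free B27. BME is easy to overlook because it is known for supplying cysteine, whereas RSL3 directly inhibits GPX4, the downstream enzyme that removes lipid peroxides. Yet cultures that survive RSL3 with BME are killed by RSL3 without it, so survival in the usual medium does not establish intrinsic resistance.

When testing whether RSL3 can induce ferroptosis, omit BME from both the treatment medium and the drug dilutions. Use antioxidant-free B27 and treat for 24 hours with twofold RSL3 dilutions from 2 µM to below 1 nM, since roughly 10 nM halves viability without BME. Change the medium fully, because adding an equal volume of BME-free drug solution only halves the BME.

Results differ between labs, so check the effect when setting up this assay. Split one batch and run RSL3 curves with and without BME, giving each medium its own vehicle, cell-free blank and RSL3 plus 1 µM ferrostatin-1 wells. If BME reduces killing and ferrostatin-1 rescues BME-free cells, omit BME. If removal alone harms cells, report that alongside both curves. If the killing curves match, keep your usual medium. If neither shows killing, look for leftover antioxidants and test your RSL3 on known sensitive cells.

This comparison shows whether BME matters, but not why. Radical scavenging by BME is an untested explanation. BME could instead inactivate RSL3 or protect by supplying cysteine. In the latter case, removing it could leave cells short of cysteine and unusually sensitive. Report sensitivity together with the medium used, and do not assume that the BME-free value is the cells' normal sensitivity.

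The protection is established for BME against RSL3 in mixed mouse cultures containing motor neurons. With other thiols, other GPX4 inhibitors, or purified or human neurons, run the same comparison before assuming that the additive either protects or is irrelevant.

Keep BME during routine growth and differentiation, and keep it equal across groups when studying outcomes unrelated to oxidative stress. Keep it also when asking whether a treatment kills in standard medium, or when replicating work done in that medium. When asking whether RSL3 can induce ferroptosis in your neurons, leave BME out during treatment unless your own killing curves match with and without it.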